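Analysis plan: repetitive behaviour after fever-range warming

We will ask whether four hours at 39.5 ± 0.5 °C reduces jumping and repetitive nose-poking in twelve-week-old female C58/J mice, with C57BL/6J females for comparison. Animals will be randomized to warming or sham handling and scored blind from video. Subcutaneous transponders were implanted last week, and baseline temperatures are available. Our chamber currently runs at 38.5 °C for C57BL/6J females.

Exposure will be defined by body temperature, with a separate chamber setting for each strain. Although cooler at rest, C58/J needs air roughly 5 °C cooler and would exceed 40 °C at our current setting, confounding strain with heat dose.

Before enrolment, three C58/J females will be piloted from 33.5 °C. That value has limited support, from males only, so it requires verification. Readings will be taken every five minutes until steady, then every twenty. We will raise the chamber 0.5–1 °C only following a plateau below target and lower it if any mouse nears 40 °C. Distress or 40.5 °C will trigger removal and cooling. The setting will be fixed once all individual traces remain in range for a full session.

Both strains will receive identical saline, humidity and staged cooling. Filming will begin once temperature has normalized and post-heating grooming has subsided.

Each outcome will be modelled on strain, treatment and their interaction. We will report settings, individual traces and removals, and interpret the interaction as differing sensitivity only if achieved temperatures match.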